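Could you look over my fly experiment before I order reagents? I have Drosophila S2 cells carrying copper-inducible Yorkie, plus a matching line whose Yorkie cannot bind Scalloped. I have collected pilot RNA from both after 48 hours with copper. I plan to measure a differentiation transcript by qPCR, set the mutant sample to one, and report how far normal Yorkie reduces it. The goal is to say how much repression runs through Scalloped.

Add a copper-inducible GFP line in the same vector and make it the reference for both Yorkie constructs. Losing Scalloped binding leaves Yorkie's other interaction domains in place, so the mutant may still affect your transcript. The equivalent human YAP1 and WWTR1 mutants can raise T antigen expression in virus-positive Merkel cell carcinoma, although the normal proteins lower it. That does not predict what flies will do, so measure it.

1. Grow all three lines together, with and without copper. Choose replicate numbers from your pilot variance, and harvest while the cells are healthy.
2. Verify that only normal Yorkie activates a Scalloped reporter. This confirms the intended defect but cannot show that the mutant is otherwise inactive.
3. Calculate L = log2(copper/no copper) for each line.
4. Report L(normal) − L(GFP) and L(mutant) − L(GFP), each with a two-sided test.

A fall with normal Yorkie and a flat or rising mutant supports Scalloped dependence. If the mutant rises, setting it to one would overstate repression. Similar falls suggest a Scalloped-independent effect or overexpression stress.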